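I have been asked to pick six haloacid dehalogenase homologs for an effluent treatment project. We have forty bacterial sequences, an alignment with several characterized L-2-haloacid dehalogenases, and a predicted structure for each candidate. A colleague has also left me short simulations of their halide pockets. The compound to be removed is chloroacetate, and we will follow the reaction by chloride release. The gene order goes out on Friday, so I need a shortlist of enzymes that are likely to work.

I would normally shortlist by active-site resemblance, which falls short when the goal is breaking a carbon–fluorine bond. That ability depends partly on distant residues, notably the C-terminus, and neither pocket tightness nor clade reliably reveals it. It would call for a classifier trained on full-length sequences of assayed enzymes.

My substrate is chloroacetate, though, and dechlorination is the ordinary activity of these enzymes, so the usual route is fine. I will choose six varied, complete sequences with the catalytic and halide-binding residues conserved, then measure chloride release against an enzyme-free blank.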